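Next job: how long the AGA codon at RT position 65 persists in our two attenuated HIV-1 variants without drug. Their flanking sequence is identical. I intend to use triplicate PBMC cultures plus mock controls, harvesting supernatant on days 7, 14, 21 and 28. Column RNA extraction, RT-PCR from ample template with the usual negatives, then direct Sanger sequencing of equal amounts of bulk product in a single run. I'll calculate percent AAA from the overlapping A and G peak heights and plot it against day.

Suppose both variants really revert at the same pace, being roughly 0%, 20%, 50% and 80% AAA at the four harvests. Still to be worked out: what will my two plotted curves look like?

Sanger peak heights are not exactly proportional to template abundance, because dye terminators are incorporated and detected with efficiencies that depend on the base and its neighbours. A true 50:50 mixture at the middle position of codon 65 may therefore give unequal A and G peaks.

To separate my curves, that bias would have to differ between the variants. Here the same two bases are compared at the same position, within identical flanking sequence and in one run, so both variants get the same distortion. Overall differences in reaction strength cancel in the within-trace ratio, and ample template keeps PCR sampling noise small. As a rough illustration, a 1.5-fold preference for A would turn 20%, 50% and 80% into 27%, 60% and 86% for both. That would move the apparent halfway point about two days earlier without opening any gap between them.

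The two curves will therefore lie essentially on top of each other, starting near zero on day 7 and rising through about 20% on day 14 and 50% on day 21 to about 80% on day 28. Replicates should show a few points of measurement scatter, plus any variation between cultures. The first point means no detectable AAA, since a minority below roughly 10–20% can be lost in the baseline. I will read the plot as the same pace of reversion in both variants, with AGA falling to half the population at around three weeks.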